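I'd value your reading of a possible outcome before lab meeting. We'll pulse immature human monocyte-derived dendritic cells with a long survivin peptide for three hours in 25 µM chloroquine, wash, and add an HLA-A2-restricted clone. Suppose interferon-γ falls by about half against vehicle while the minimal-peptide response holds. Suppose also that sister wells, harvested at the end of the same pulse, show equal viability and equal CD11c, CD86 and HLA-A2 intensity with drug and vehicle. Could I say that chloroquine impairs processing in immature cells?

A hasty reading would dismiss this as a shortage of presenting molecules and throw away an interpretable result. That worry has a basis, since chloroquine can lower surface MHC-I in monocyte-derived dendritic cells while added minimal peptide still gives a normal response. The supporting evidence is limited, but it is a reason for caution whenever the peptide wells are the only sign that MHC-I is intact.

In the outcome you describe, HLA-A2 itself is unchanged. It is the allele your clone uses, and the sister wells share the assay's dose, duration and activation state. There is therefore no surface loss to account for, and no need to repeat the peptide control at a subsaturating dose. Equal viability excludes cell death, while the peptide wells show that the clone can still respond to treated cells.

Your statement is also confined to immature cells, which are the ones you will have tested. Show the sister-well measurements beside the interferon-γ values, and interpret the drop as an effect of chloroquine on processing of this antigen in immature cells.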